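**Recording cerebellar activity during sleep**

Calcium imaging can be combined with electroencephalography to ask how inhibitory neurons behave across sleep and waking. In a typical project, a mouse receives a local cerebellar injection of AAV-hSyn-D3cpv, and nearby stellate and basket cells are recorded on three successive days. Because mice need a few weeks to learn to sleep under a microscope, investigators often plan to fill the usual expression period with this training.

Recordings made after that wait may describe only dying cells and unrepresentative survivors. These interneurons are bright by days 3–4 but may remain usable only until about day 6, or day 12 with intraperitoneal mannitol (15%, 30 mL/kg, 15 minutes before injection). Therefore, implant the headplate and train first, inject later, and allow three days of recovery. Finish by day 10 with mannitol, or day 5 without. Start no later than deadline − (sessions − 1) × spacing, here day 8 with mannitol. Evidence is limited, so confirm survival with repeated pilot stacks.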